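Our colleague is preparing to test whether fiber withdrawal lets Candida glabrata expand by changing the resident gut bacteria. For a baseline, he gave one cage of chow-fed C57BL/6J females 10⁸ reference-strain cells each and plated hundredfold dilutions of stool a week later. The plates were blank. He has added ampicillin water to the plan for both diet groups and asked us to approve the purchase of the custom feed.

Hold the order until he has established an untreated baseline. Ampicillin would disrupt the bacteria through which he expects fiber to act, and his plates do not show that he needs it.

CFU/g equals colonies × dilution factor × homogenate volume ÷ (plated volume × sample grams). For 50 mg in 1 mL, with 0.1 mL spread, his dilution cannot detect less than 20,000 CFU/g. Untreated carriage runs at roughly 10³ CFU/g in the cecum, so carriers and cleared mice could both give blank plates.

Either is plausible. Persistence for three weeks is known from a single facility, whereas mice elsewhere can lose a comparable dose in under a week. The cause of the disagreement is untested, so he needs a proper local pilot.

He should distribute acclimated, eight-week-old females among several filter-top cages, with standard chow and plain water from arrival and no immunosuppression. Each receives 10⁸ cells once, while separately caged controls receive buffered saline. He should take individual stool samples on days 1, 3, 7, 10, 14, 17 and 21, plus the cecum on the last day.

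Every sample should be weighed, homogenized and plated on chromogenic Candida agar, including undiluted. That lowers the limit to 200 CFU/g, and extra plates or less buffer lower it further. He should record both log CFU/g and the proportion positive, discounting early counts as possible transit.

The baseline is usable if most animals level off and remain positive through day 21 and controls grow no yeast. The custom diets will then need their own pilot. If the baseline fails despite viable inoculum and sensitive plating, clearance is probably real. He could then consider ampicillin at 1 mg/mL, but his conclusions about fiber would apply to an antibiotic-altered gut.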